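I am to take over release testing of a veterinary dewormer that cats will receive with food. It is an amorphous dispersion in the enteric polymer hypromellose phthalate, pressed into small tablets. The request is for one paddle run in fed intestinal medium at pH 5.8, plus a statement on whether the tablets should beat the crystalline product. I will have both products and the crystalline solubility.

One run won't support that statement. Enteric dispersions can supersaturate at 5.8 and sink to crystalline solubility in slightly more acidic medium, so I need to see whether ours does.

I'll put both products into FeSSIF V2 at pH 5.0 and 5.8, loaded to twice crystalline solubility, at 37 °C and 75 rpm. If only the dispersion slows or levels off lower, I'll add 5.5 and 6.0 and examine the residue. How these curves translate to cats is unknown, so I'll answer any such drop by requesting fed and fasted dosing with matched tablets.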